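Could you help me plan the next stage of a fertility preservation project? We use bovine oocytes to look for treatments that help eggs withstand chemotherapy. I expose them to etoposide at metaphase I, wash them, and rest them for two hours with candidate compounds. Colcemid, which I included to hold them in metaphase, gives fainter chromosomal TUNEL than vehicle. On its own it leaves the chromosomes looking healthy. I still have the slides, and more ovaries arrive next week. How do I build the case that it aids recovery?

First find out whether the breaks have really gone, because colcemid depolymerises microtubules. When damaged mouse oocytes recover in nocodazole, their bivalents lose their organisation and TUNEL can end up below that of repairing controls despite substantial remaining damage. Reduced enzyme access is the inferred explanation. That evidence does not cover cattle or colcemid, so here is how I would test your system.

**Go back to your slides this week.** Compare bivalent shape in the two recovered groups, using undamaged bovine spreads as the reference. If the faint chromosomes are also disorganised, regard the drop as probable under-detection. Your healthy colcemid-only sample cannot exclude this, since the disruption in mice takes damage and spindle loss together. Strong labelling immediately after etoposide would not exclude it either.

**Set up six groups from the new ovaries.** You need undamaged, freshly damaged and recovered oocytes, each with and without colcemid. Divide every group between spreads and comets. On the spreads, score the proportions of cruciform bivalents and normal SMC3 and SMC4 axes before reading TUNEL, and distrust intensity comparisons where these differ.

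**Let the comets decide.** They use lysed cells and need no labelling enzyme. Begin with alkaline comets, which also pick up single-strand lesions, and add neutral ones to address double-strand breaks. Within each replicate and assay, work out the share of signal left as (recovered − undamaged)/(freshly damaged − undamaged). Pursue colcemid as a repair aid only if it lowers that share by comet as well. Persistent tails with faint, misshapen bivalents mean TUNEL is missing damage.

**Add two supporting checks.** Measure phosphorylated MDC1 on chromosomes relative to spindle poles. Nocodazole blunts the rise in this ratio after damage in mice, and similar blunting would argue against improved repair. Also include taxol, which stabilises microtubules and reduces structural disruption during recovery in mouse oocytes.

Meanwhile, report the lower staining without claiming either benefit or impaired repair. There is no established factor for correcting your existing values.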